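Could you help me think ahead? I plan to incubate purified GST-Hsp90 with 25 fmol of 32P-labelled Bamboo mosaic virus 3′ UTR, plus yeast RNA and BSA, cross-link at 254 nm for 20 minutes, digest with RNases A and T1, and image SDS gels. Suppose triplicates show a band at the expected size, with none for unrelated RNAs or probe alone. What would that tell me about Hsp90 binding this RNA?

I start with what else could carry the label. GST travels with Hsp90, so a cross-link to the tag would appear at the same size. To explain the result, though, GST would have to bind a trace of probe despite excess yeast RNA and prefer this UTR to unrelated RNAs. GST is a mildly acidic protein with little affinity for RNA, so I think that unlikely.

Next I consider the lamp. Twenty minutes at 254 nm can warm the drop, nick RNA and damage protein, possibly capturing incidental contacts. Those should also label the protein with unrelated probes of similar length and specific activity, and probably label the BSA too. Keeping the samples on ice is enough.

Then there are the nucleases and the protein preparation, either of which might give a misleading band. A resistant RNA fragment should appear with probe alone, and labelled BSA or RNase would run well below the fusion, at roughly 110 kDa. A co-purifying bacterial RNA-binding protein would need both the same mobility and a preference for this UTR, which is possible but improbable in a clean preparation. The yeast RNA mainly absorbs nonspecific binding, making the test stricter.

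I would read the band as good evidence that Hsp90 directly contacts the Bamboo mosaic virus 3′ UTR in vitro and prefers it to the RNAs tested. I would include an equimolar GST lane, expecting it to be blank, and unlabelled UTR competition would strengthen the specificity claim. The band would not give an affinity, locate the binding site or establish binding in infected cells.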